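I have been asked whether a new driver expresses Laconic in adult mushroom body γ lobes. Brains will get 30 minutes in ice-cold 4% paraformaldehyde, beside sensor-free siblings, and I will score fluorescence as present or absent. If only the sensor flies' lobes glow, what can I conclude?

Autofluorescence is the usual objection, but the siblings cover that.

I notice that I am treating a processed reporter as a plain label, although information can come through rough handling. DNA extracted with strand-separating alkali can still sequence well, for unknown reasons. Laconic, too, still reports resting genotype differences after this fixation, possibly by keeping its shape. Lactate dehydrogenase knockdown, for example, raises γ lobe YFP/CFP.

My slides may therefore carry a record of lactate. That would matter if I used brightness to quantify expression. But lactate only shifts the balance between two colours, and it cannot make an absent sensor glow.

I will fix and image as planned, with identical settings for both groups and no lactate calibration. Fluorescence confined to sensor flies will mean that the driver labels γ lobes.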